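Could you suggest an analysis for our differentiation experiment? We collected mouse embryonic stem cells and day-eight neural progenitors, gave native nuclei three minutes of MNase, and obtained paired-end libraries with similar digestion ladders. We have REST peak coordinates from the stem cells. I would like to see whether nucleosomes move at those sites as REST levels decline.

Your most consequential choice is fragment size. REST-bound sites can give 122–137 bp pieces under these conditions, so a standard mononucleosome selection could make departing REST look like an evicted nucleosome.

1. Assign 122–137 bp to a central class and 162–188 bp to a flanking class. Sacrifice the intervening reads, 147 bp included, because central fragments may reach that range.
2. Test those boundaries in the stem cells with a plot of length versus midpoint offset, as not every lab sees the same particle. Start the long class above the cluster at the motif.
3. Using identical limits at both stages, count midpoints in 10 bp bins, smooth across three bins, and divide each profile by its regional mean. This measures positioning rather than absolute occupancy.
4. Cluster sites on stem cell central signal and display the same groups in progenitors.
5. Obtain REST ChIP at each stage and H3 ChIP from light and heavier digests before identifying the particle or reporting REST loss.

Arrays may outlast the central signal, so they cannot tell you that REST remains.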